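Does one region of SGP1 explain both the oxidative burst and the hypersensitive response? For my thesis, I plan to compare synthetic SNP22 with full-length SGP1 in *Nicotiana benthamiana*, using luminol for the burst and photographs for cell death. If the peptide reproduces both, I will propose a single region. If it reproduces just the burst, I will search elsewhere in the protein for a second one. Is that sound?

Comparing peptide with whole protein is the customary test, but it changes format along with length and could send you after a second region unnecessarily. Free SNP22 gives a burst with no obvious death. Those same residues visibly kill on a His-tagged maltose-binding protein (His-MBP) carrier.

Start with 1, 10 and 50 µM peptide, putting full-length SGP1 and a solvent-matched inactive peptide on each leaf. There is no guarantee that extra peptide will kill, but if it does so specifically, you can stay with peptides. Otherwise, infiltrate 1 µM His-MBP carrying precisely SNP22, next to His-MBP purified the same way.

To connect the responses, compare alanine substitutions in both formats and confirm them in intact SGP1. I25A and W44A are useful controls, since either abolishes both responses in the full-length protein.

If only the fusion kills, with a healthy carrier patch, conclude that this one region supports the burst as a peptide and death as a fusion. Map each response in its working format before searching elsewhere.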